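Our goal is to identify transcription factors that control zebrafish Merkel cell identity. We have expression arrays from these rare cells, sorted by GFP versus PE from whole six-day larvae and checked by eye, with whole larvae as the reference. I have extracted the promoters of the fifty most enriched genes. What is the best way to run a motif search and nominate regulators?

The input genes will matter more than the motif software. Your fifty could be dominated by pancreatic enzymes, in which case a sound search would nominate pancreatic regulators.

Autofluorescent or weakly GFP-positive digestive cells can survive gating and visual inspection. When they are overrepresented relative to the whole larva, their plentiful, organ-exclusive transcripts show nearly the full enrichment of those cells. Background flattens the ratios of quieter Merkel genes, and deleting stress genes leaves this problem intact.

Rebuild the input in this order:

1. Look up where each leading gene is normally expressed. Trypsin, elastase and chymotrypsinogen together suggest co-sorting, although not every sort suffers from it.
2. Hold back any such group, along with genes following its pattern across replicates.
3. Find known Merkel-restricted genes and extend your candidate window to them, even well past fifty.
4. Stain intact larvae by in situ hybridization for candidates throughout the window. Retesting sorted RNA cannot establish their origin.

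Then search the promoters of the supported genes, treating motifs from a small set as tentative.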